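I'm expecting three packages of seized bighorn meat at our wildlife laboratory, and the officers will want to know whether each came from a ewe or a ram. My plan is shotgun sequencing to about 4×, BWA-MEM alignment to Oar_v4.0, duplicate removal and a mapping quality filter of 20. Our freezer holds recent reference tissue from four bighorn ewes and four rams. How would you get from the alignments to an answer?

Put all eight reference animals through the same procedure as the meat, because your answer rests on comparison with them. Modern wild sheep, like domestic ones, show less X coverage in this pipeline than chromosome counts predict: about a quarter less in females and a sixth less in males. Under the human criteria of above 0.80 for XX and below 0.60 for XY, good sequence from a ewe could be reported as inconclusive.

First, tabulate the filtered, deduplicated reads on X and on each of the 26 autosomes, and divide every total by the chromosome's length.

Second, calculate Rx, which is the X coverage divided by the mean of the autosomal coverages.

Third, calculate X coverage over each autosome's coverage, find the standard deviation of the 26 results, and divide by √26 for the standard error. The 95% interval extends 1.96 standard errors either side of Rx.

Fourth, draw all eleven values and their intervals on one axis. Expect the reference ewes near 0.75 and the rams somewhat over 0.4, with clear space between. Don't run k-means on the packages. Three are too few to cluster, and it would split them even if they all came from one animal.

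Fifth, choose the criteria. Will 0.65 and 0.50 suit your bighorns? My best guess is yes, given that they are modern sheep on this assembly, aligner and filter, and the references will tell you. Score an interval lying completely above 0.65 as XX, one completely below 0.50 as XY, and any other as undetermined. Should the references instead sit near 1.0 and 0.5, the conventional criteria will do. A package that yields under about 0.4× needs controls checked at comparable depth.

If any reference animal is miscalled or left unassigned, resolve that before reporting. If all eight are correct, apply the same criteria to the three packages and give the officers those calls.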